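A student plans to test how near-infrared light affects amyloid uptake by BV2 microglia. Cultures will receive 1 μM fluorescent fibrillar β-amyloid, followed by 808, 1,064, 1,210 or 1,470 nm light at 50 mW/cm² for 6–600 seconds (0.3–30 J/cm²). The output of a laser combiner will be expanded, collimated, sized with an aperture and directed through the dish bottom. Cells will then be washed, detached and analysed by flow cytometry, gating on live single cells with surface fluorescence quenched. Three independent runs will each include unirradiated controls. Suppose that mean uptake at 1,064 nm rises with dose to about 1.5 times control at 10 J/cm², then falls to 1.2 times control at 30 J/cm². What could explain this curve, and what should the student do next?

The curve suggests a biphasic response: moderate doses stimulate uptake, perhaps through mitochondrial or calcium signalling, while higher doses bring feedback inhibition or mild oxidative stress. The student should confirm the peak across runs, add doses around 10 J/cm² with time-matched controls, and compare ATP, mitochondrial potential and reactive oxygen species at 0, 10 and 30 J/cm².

Uneven intensity across the spot would not explain the shape. Dose is set by exposure time through the same optics, so every position receives three times as much light at 600 seconds as at 200. Unevenness could broaden or slightly shift the peak, but could not turn a steadily rising response into a fall.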